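Identical brain scans go into ICA-AROMA twice, and different noise components come out, because it starts randomly. I read that this can overturn which cleaning method looks best, while a bootstrap of participants from one run gives no warning. Evidently an interval covers only what was allowed to vary.

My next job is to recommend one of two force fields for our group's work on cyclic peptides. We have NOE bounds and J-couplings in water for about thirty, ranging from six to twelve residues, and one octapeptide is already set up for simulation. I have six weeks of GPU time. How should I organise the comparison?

If I just replicate the octapeptide, molecular identity never varies, so its share of the uncertainty disappears. That peptide would be my one denoising run, and I'd oversell its favourite. Fresh seeds expose the imaging problem, but I need fresh molecules. Among folded proteins, the molecule can matter more than the force field. For peptides I only suspect so, and will check whether the gap varies between them beyond replicate error.

I'll run all thirty in equal-length triplicates. Since an NOE reflects the whole ensemble, I'll pool each triplicate before calculating violations. Large violations concentrated on one residue will send me back to its assignment, with any correction applied to both candidates. I'll score the J-couplings too, and fit each metric with a mixed-effects model, force field fixed and peptide random. If the metrics pick different winners, my recommendation will say so.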